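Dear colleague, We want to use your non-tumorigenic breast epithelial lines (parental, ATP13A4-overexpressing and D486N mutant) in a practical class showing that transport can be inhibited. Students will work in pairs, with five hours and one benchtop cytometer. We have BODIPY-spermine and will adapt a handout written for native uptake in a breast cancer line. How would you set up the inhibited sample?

Dear colleague, Take care over what you inherit from that handout, since you are changing the cells underneath it. Cargo often passes through several stages on its way in, and an inhibitor of one stage is useful only in cells that depend on it.

The customary choice here would be benzyl viologen. It can suppress native uptake in breast cancer cells, but makes no detectable difference in these overexpressers. Nobody is sure why, though it may affect a cell-specific step before the polyamine reaches ATP13A4. Your students would see two equally bright samples and decide that the signal owed nothing to transport, although overexpression raises spermine uptake roughly sixtyfold.

Give them MGBG, methylglyoxal bis(guanylhydrazone), a spermidine analog that competes for uptake in both settings. Each pair needs six wells, covering the three lines with and without drug, in medium with heat-inactivated serum. They should pretreat with 10 µM MGBG for 30 minutes, add 1 µM BODIPY-spermine for two hours, wash, and measure mean fluorescence and viability. Tell them to expect a drop in the wild-type overexpressers, perhaps incomplete, and little change in the other lines. Overexpressers are sensitized to MGBG, so have them add it at the start of class rather than dosing overnight.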